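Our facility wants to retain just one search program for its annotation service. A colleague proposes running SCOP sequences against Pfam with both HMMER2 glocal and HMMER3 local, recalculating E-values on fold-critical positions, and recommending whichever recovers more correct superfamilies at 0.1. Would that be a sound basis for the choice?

That contest would apply unequal standards. HMMER3's rescored wrong hits appear more significant, and it takes a threshold about 100 to 1,000 times lower to admit the same proportion as HMMER2. Calibrate first on a few hundred queries of known superfamily, counting hits to other superfamilies' models as errors unless inspection shows real relatedness. Because HMMER2 reports roughly triple the wrong hits, and users must deal with every one that passes, tune each program's threshold to the same number of errors per query. Retain the program that then recovers more correct superfamilies.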